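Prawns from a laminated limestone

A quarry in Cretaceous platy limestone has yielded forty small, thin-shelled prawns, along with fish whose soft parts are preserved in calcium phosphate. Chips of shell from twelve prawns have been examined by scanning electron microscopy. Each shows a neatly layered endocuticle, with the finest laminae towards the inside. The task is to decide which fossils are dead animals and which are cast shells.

Such fossils arise both when a prawn dies and when it moults, and either event can leave laminated cuticle. Decapods resorb inner cuticle before moulting, so intact lamination has been taken to mark a carcass in fossil lobsters. Thin-shelled prawn moults, however, can retain even the fine inner laminae. The micrographs alone therefore warrant "indeterminate", and do not support even "probable carcass".

Classify the whole fossils instead. First confirm that comparable prawns from these beds routinely preserve muscle. Search each body under visible and 365 nm ultraviolet light, remembering that cuticle also glows. Check apparently empty bodies by comparing emission spectra from several spots with those of local muscle and cuticle.

Record a carcass wherever muscle is present. Record a moult where a well-exposed body lacks the expected muscle, most confidently if the carapace is missing while the sternum, limbs and pleon remain joined. That pattern counts only with evidence of quiet water and rapid covering. Leave the rest unassigned.

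How often moults retain lamination is poorly known. To check in your species, examine specimens already classified in this way.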